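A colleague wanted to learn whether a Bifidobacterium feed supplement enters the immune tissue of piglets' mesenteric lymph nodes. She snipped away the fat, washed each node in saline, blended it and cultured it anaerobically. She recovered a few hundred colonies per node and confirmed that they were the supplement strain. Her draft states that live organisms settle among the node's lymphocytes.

The draft goes beyond the data. Washed nodes retain their capsule and bits of lymphatic vessel, which could account for that much growth. Their actual contribution in piglets needs measuring.

She should section matched, untrimmed nodes at several depths and stain the bacteria, B cells and T cells. Across entire sections, she should count intact organisms separately in attached tissue, capsule or sinus, and each lymphocyte zone. Organisms within those zones, together with positive cultures, would support entry. For now, she has shown only that live bacteria reached the node or its attachments.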